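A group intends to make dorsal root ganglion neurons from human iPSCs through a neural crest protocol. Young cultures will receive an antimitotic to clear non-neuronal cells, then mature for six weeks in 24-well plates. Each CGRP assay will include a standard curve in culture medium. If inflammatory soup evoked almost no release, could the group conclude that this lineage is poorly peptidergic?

Interference from the medium is covered by preparing the standards in it. The harder problem is that the neurons will mature after their companions have been eliminated. Where one cell type guides another's development, a purified culture can display traits created by the purification.

Human trigeminal placodes behave this way. Isolated from the surrounding flat cells, they lose CGRP, probably through loss of an unknown signal. Neither neural crest cultures nor antimitotic treatment is established to do likewise, but the group could be blaming the lineage for an effect of its own cleanup.

The conclusion should await sister cultures grown without the drug. If companions matter, these should show more CGRP-positive neurons and stronger evoked release. A useful positive reference is a trigeminal culture with its flat cells retained, which does release CGRP in response to soup. Prepare it by dissociating the whole dish with Accutase around day 15 and seeding 200,000 cells/cm² on Matrigel with 2 µM forskolin.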